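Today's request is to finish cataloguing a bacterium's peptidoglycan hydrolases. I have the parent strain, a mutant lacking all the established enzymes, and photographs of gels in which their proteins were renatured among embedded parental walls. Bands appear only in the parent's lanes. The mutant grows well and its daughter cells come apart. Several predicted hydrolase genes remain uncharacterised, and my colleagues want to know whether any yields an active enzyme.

It is tempting to call the catalogue complete, but continued separation argues against that. These photographs record wall removal, which favours the most destructive enzymes. With enough cross-links, a wall could take scattered cuts and still hold its stain.

So most of my effort belongs in getting a loosely cross-linked derivative of this very strain. Deleting class A penicillin-binding proteins is the route in Enterococcus faecalis. Whatever I use here must show a shift from oligomers towards monomers in its muropeptides. Ordering a different strain would be quicker, but my unknown enzyme might hardly act on its walls.

Should I remove the wall polymers? I cannot predict that. They obstruct some enzymes and are required by others, so I need four substrates: weakened and parental cells, each unstripped and stripped.

At the bench, I'll collect both cultures in exponential phase, around OD600 0.3, then wash and autoclave them. Half of each gets trichloroacetic acid and further washing. I'll pour four resolving gels with 0.2% weight/volume cells. Onto each go extracts and overnight supernatants, roughly 20 µL of the latter, from the parent and the hydrolase mutant. After electrophoresis come three days at 37°C in 25 mM Tris-HCl, pH 7.5, containing 0.1% Triton, followed by 1% methylene blue in 0.01% KOH.

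A band would give me only a position. To get a name, I'll need mass spectrometry of the equivalent region from a substrate-free gel, deletion of each hydrolase found there, and recovery of the band on complementation. Then the purified protein must digest this strain's walls in solution, where I'll again try native and stripped material.

I shouldn't promise success. The precedent is a single enzyme, and the size of the gain is unknown. My matched parental gels will show whether weakening matters here. Proteins that cannot refold or act alone may escape all four gels, so the catalogue stays open.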